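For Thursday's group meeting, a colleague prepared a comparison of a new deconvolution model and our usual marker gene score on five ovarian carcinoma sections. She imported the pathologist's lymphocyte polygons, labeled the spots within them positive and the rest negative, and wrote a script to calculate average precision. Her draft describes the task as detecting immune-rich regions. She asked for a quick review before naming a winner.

The calculation is fine, but the negatives have not been checked. Saying "immune-rich regions" does not protect them, because polygons can miss large, dense infiltrates as well as scattered cells. Whichever method detects such an area loses precision for being right.

Before naming a winner, she should compare the expression maps with an image-only lymphocyte map on all five sections. From both methods, she should gather spots outside polygons that exceed the section's Q3 + 1.5 × IQR, adding a matching number of random spots and a sample from inside polygons. A different pathologist should then rate shuffled crops from 1 to 3, seeing neither origins nor scores. Candidates that outrank random spots in a one-sided rank-sum test and look like polygon spots indicate missed infiltration. Ratings near background suggest real false positives.

Having fixed the positive rating first, she should report scores as drafted, after correcting reviewed spots only, and after omitting disputed spots. If the lead switches, the contest is unresolved. One extra reader is modest evidence, so a lymphocyte stain would strengthen any conclusion.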